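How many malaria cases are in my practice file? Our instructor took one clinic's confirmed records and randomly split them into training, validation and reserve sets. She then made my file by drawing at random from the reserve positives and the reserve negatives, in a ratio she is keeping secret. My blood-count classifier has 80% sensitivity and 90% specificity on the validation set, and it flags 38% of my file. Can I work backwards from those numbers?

Yes, the standard correction applies. Prevalence = (flagged fraction + specificity − 1)/(sensitivity + specificity − 1), which gives 0.28/0.70, or 40%.

This calculation misleads when positives or negatives look different in the new population, as often happens between hospitals. In that situation you would measure prevalence with confirmed local diagnoses. Your instructor, however, sampled randomly within each class from a single pool, so only the mixture changed and your error rates carry over. Report 40%, with an interval from bootstrapping both the validation set and your file.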